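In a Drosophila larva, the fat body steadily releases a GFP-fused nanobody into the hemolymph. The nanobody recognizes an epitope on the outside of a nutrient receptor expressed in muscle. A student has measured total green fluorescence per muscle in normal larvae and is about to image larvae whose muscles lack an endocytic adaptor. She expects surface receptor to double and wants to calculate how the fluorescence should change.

Begin by following the label. Let S be the fluorescence of nanobody bound at the surface. If receptors internalize with rate constant k, fluorescence enters the muscle at rate kS.

Let internal fluorescence, I, have an effective lifetime T, set by quenching, degradation and recycling. Then dI/dt = kS − I/T. At steady state, I = kTS, so the total is

F = S(1 + kT).

Quenching and degradation shorten T, but continuous uptake keeps refilling the pool. Whenever kT exceeds one, most light comes from receptor that has already left the surface.

A complete, sustained block leaves only the new surface signal, S′. The muscle therefore dims unless S′/S reaches 1 + kT. If kT were 4, doubling surface receptor would give two fifths of normal brightness, although simple proportionality predicts twice as much.

To estimate kT, divide summed internal by surface fluorescence in normal larvae. Use punctate and diffuse signal as first approximations, checking endosome markers because surface clusters also look punctate. Expect nearly doubled brightness only if that ratio is small.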